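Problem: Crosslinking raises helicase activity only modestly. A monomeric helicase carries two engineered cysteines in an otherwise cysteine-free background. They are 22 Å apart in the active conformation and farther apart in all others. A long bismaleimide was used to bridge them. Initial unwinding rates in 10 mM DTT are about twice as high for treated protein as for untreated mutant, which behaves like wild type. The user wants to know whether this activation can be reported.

Diagnosis: The untreated mutant is a suitable baseline. Small apparent effects can be misleading when engineered cysteines lie about 4 Å apart, because they may form a disulfide that locks the control even in ordinary DTT. Here they never come closer than 22 Å, far beyond the reach of a disulfide bond, and there are no native cysteines to pair with. The agreement with wild type also fits an unlocked control. Ordinary reducing conditions are enough, and a titration to high DTT is unnecessary.

Action: Complete the usual comparison.

1. Reduce the mutant so that its thiols are available, remove the reductant, and divide the preparation in two.
2. Immediately add crosslinker to one portion and the same volume of solvent to the other. Incubate them together.
3. Quench both with DTT and exchange them into the same assay buffer containing 10 mM fresh DTT.
4. Determine how much treated protein carries an internal bridge, using a resolved gel shift or peptide mass spectrometry. Check for linked dimers and remove them by size exclusion if present.
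5. Match protein concentrations and measure initial rates on the same substrate, including wild type. Choose times early enough that product still rises linearly, since substrate exhaustion compresses differences.
6. Divide the treated rate by the untreated rate. Repeat with independent preparations to estimate the uncertainty.

Interpretation: Report the ratio together with the crosslinking yield. If a fraction c is bridged, the rest behaves like untreated protein, and activities add linearly, an observed ratio R corresponds to an activation of 1 + (R − 1)/c for fully bridged enzyme. When bridging is nearly complete, the roughly twofold increase stands as the effect of this crosslink under these assay conditions.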